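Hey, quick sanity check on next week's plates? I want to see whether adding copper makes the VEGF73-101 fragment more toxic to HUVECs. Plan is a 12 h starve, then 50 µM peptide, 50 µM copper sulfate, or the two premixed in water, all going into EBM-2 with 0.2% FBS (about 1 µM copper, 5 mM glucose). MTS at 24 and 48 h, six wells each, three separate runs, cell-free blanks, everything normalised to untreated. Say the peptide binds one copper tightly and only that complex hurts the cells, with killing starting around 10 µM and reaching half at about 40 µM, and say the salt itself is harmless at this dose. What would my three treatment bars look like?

The untreated and peptide-only wells contain the same background copper, but its effect need not cancel, because the peptide can convert it into a toxic complex. The amount settles this. With one-to-one binding, 1 µM copper makes at most 1 µM complex, tenfold below the onset of killing. The other 49 µM of peptide remains harmless.

The premix can supply nearly 50 µM complex. Medium components could compete for its copper, but 0.2% serum provides only roughly 1 µM albumin, and amino acids should take little if binding is as tight as assumed. Copper could also affect MTS colour, but treatment-matched blanks cover direct chemical interference, and the salt-only wells would reveal a cell-dependent effect.

The bars should therefore be about 100% of untreated for peptide alone, about 100% for copper sulfate alone, and a little under half, roughly 35–45%, for the premix, since 50 µM is just above the half-killing concentration. The exact height depends on the steepness of the curve and on which time point the 40 µM figure describes, with 48 hours probably lower than 24. The plates can go ahead as planned.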